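Can waiting longer make a response harder to see? I've been reading about dog stem cells that are coaxed into making blood. Progenitors appear around days six to seven and can vanish by day nine, although floating cells keep piling up. Nobody knows whether species or protocol sets this early schedule.

T cell receptors pose a related problem. A strong receptor turns on an activation marker sooner than a weak one, but the marker levels off, and by morning they can look equal. Four hours separates them better. In both cases, the culture carries on changing until the informative difference is gone.

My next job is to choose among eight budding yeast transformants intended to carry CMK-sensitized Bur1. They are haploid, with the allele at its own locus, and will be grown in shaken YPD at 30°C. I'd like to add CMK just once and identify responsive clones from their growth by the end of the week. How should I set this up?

My equivalent of the vanishing progenitors is the inhibited state, and my lagging receptor is a treated culture that resumes growing. In liquid, phosphorylation can start returning within one cell cycle, probably because new Bur1 outlasts the free drug. I might reject every good clone.

Unlike those researchers, I can keep a late readout by changing the format, since inhibition on agar can last for days. I'll spot matched threefold dilutions, down to single colonies, on 10 µM CMK and 0.1% DMSO. After two to three days, a good clone should grow well only on DMSO, and the parent on both. Because other labs disagree about the fading, I'll also check one clone in liquid with 20 µM CMK, blotting at 0, 15 and 90 minutes.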